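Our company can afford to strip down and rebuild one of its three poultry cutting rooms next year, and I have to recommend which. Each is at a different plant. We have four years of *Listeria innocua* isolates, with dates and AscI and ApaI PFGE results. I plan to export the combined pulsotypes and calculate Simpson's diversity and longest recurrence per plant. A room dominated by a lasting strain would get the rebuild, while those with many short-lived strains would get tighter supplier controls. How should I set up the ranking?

In *L. innocua*, a missing ApaI profile can be a property of the clone, shared by all its isolates even though their AscI patterns are clear. If your export requires both profiles, a room dominated by such a clone will appear to hold only assorted transients, and the money could go to the wrong plant. Settle the types before ranking.

1. Retrieve all confirmed isolates with acceptable AscI patterns. Cluster on that enzyme with Dice similarity, UPGMA and 1.5% position tolerance, grouping indistinguishable patterns.
2. Redo unsuccessful ApaI digests once from new plugs, including an ApaI-positive control in addition to the XbaI ladder. A failed control calls for fixing the run, and failure of both enzymes casts doubt on the plug.
3. When only the isolate's ApaI digest fails again, enter "ApaI non-typeable" and keep it without further repeats.
4. Name types by AscI pattern plus ApaI result, counting that entry as a result and distinguishing it from "not tested". Flag possible relatives that share AscI bands but differ in typeability. Make sure the export contains them all.
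5. Check representatives from different plants and years by sequencing, because common failure is no proof of identity. MLST gives support, while genomes resolve more.
6. Fix a persistence threshold, such as six months, and apply it within each plant, marking calls based on one enzyme.

Now calculate diversity as 1 − Σn(n − 1)/[N(N − 1)], where n is each type's count and N is the plant's total, including the non-typeable isolates. Rank the rooms using this and the recurrence spans.

Experience with these clones is limited, so tabulate your failures. Concentration in a type across runs suggests biology, whereas concentration in a run suggests technique. Also explain any persistent AscI type that your final list loses. Before committing funds, examine incoming birds, since repeated introduction can mimic residence.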